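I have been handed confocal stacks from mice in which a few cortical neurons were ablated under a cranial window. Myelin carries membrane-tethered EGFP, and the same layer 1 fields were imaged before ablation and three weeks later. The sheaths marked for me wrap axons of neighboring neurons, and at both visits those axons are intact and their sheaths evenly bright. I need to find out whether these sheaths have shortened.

The marked sheaths still have their axons, and they are evenly bright. That settles whether I can trust confocal lengths. Once its own axon dies, a sheath can turn into bright pieces linked by membrane so faint that confocal may show breaks. Subtracting those breaks would probably overstate the loss, and I would want two-photon imaging. But that dimming develops in the affected sheaths, and mine show none of it, even with ablations nearby. Confocal handles healthy superficial myelin well, so I will use the stacks I have.

I will pick the sheaths lying roughly parallel to the pia, trace each from end to end at baseline, and align that trace to the later stack using surrounding structures. Then I will trace it again, confirming both tips in single slices. Percent remaining is 100 × length at three weeks / baseline length. A value below 100 by more than my tracing error means the sheath has shortened, and I will report it that way.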